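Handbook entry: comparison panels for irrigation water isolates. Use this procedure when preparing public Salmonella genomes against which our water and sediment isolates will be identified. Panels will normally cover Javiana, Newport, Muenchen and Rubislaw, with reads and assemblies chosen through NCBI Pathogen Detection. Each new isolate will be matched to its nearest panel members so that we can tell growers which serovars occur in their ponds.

1. Type every candidate with our own SeqSero2 installation, once from reads and once from the assembly. This is the essential step, because panel names pass to the isolates that match them. NCBI also uses SeqSero2, but about 5% of its Muenchen entries receive a different local assembly call, chiefly Valdosta. The reason remains unknown.

2. Log the version and settings, and count disagreements by serovar. The Muenchen figure may or may not apply to the other three, and these counts will show where our panel needs attention.

3. Accept entries whose two local calls match the stored name, since their labels are reproducible.

4. Screen the remainder with bettercallsal and SISTR. Put aside samples with multiple bettercallsal calls and SISTR quality warnings. They are probably mixed, and antigens from two serovars can lead SeqSero2 to report a third.

5. Examine the antigen genes when the read and assembly calls differ. A name that changes with input or mode is not enough to justify relabelling.

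6. For unmixed samples with the same alternative name from both runs, make a tree of the genes for the antigen in question. Use fliC for Muenchen against Valdosta, or the rfb cluster for an O-antigen dispute. Add references for both serovars so that the branches can be identified.

7. Cluster core genome MLST allele profiles and the pangenome with those references. Compare all three analyses, because they can conflict. Genomes called Umbadah by bettercallsal alone join Umbadah references by pangenome, yet stay with Muenchen by rfb.

8. Never let SISTR's core genome MLST serovar field decide alone. It reads Muenchen even for genomes whose overall SISTR call supports Valdosta.

9. Apply the following working rule, which still awaits validation. Rename or drop a group when local calls, antigen tree and genome clustering concur. If the new name rests only on genome similarity, record the group as unresolved and leave it off the panel.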